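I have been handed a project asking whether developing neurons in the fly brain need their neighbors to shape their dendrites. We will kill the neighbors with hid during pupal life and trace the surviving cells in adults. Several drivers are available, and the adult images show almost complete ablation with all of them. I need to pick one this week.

The usual choice would be a driver starting just before growth, verified in adults, but that cannot tell me when the neighbors disappeared. Death and clearance can take days, leaving perhaps half the membrane signal two days after onset. That estimate is thinly supported, so I will measure it. I will coexpress membrane GFP and image throughout growth, including a driver starting at least 36 hours beforehand. With R as GFP divided by neuropil counterstain, loss is 1 − mean R(ablated) / mean R(same-stage controls). I will pick whichever driver removes most during growth while preserving the tissue.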